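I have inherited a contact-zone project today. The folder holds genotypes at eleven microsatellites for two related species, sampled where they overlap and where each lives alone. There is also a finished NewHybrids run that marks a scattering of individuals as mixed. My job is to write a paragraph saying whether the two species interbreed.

What would this folder look like if they never did? It might look just the same. Allele lengths coincide through repeated mutation, and a panel this small may mislabel around a tenth of pure individuals. That figure is poorly pinned down, so I need one for these markers.

I'll generate parentals, F1s, F2s and backcrosses from pure populations close to and remote from the overlap, keeping the existing run settings. The share of parentals labeled hybrid is f. With N individuals sampled, I expect N × f mistakes, and a count within the uncertainty of that number establishes nothing.

Next I'll see whether the same individuals stay flagged when I drop the references, analyze subsets, and switch to Structure at K = 2. I won't trust labels that depend on who else is in the file. Structure can miss true hybrids, so disagreement there leaves a case undecided.

I'll request thousands of SNPs for the candidates and references. Meanwhile, my paragraph will say "putative hybrids" and make no claim that isolation is incomplete.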